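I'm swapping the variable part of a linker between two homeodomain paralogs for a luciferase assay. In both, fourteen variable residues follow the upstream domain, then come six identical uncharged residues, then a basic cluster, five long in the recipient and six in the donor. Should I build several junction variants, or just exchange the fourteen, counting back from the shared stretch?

A swap near a functional motif raises the possibility of damaging two things and blaming one. Shortening a 14-3-3 binding tail does this, impairing its phosphorylation as well as its affinity, so cells exaggerate the affinity loss.

For that to happen through miscounting, though, the count must pass through motifs of unequal length. That is how an Oct6 cluster arginine can enter Oct4 as supposed linker, apparently finishing off a partly active chimera.

Your count starts upstream of both clusters and moves away from them. Six shared residues separate the cut from either one, so no donor cluster residue can come along. Make the single fourteen-residue exchange and assay it beside wild type as usual.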